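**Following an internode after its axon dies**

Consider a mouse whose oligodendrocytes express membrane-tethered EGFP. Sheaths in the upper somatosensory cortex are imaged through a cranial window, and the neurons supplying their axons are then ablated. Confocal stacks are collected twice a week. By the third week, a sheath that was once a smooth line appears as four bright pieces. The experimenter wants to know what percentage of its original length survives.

Measure this with two-photon excitation at 920 nm, from baseline onward. After axon loss, bright pieces can remain joined by thin, dim membrane that confocal imaging misses, so adding up the pieces probably overstates myelin loss. Trace pieces and faint connections together, subtracting only shortened ends and, by convention, signal-free gaps over about 1.5 µm. Percent remaining is 100 × current length / baseline length. Treat existing confocal lengths as likely lower bounds. The evidence for this bias is qualitative, so check it by imaging degenerating and healthy sheaths both ways in one session.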